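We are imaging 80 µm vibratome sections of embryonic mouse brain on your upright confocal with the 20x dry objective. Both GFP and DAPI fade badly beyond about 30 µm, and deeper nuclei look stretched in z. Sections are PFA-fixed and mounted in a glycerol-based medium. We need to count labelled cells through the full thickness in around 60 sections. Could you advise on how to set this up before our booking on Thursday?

The likeliest cause is refractive index mismatch. Focusing a dry objective into glycerol produces spherical aberration that worsens with depth, dimming both channels and smearing nuclei in z. An immersion objective should help most, with tissue scattering accounting for much of any remaining loss.

1. Ask for a 20x or 25x glycerol or multi-immersion objective for Thursday, with the collar set for glycerol and a working distance comfortably above 100 µm. Oil is a reasonable second choice for a high-glycerol mountant, and water is still better than air.
2. Use #1.5 coverslips and a spacer of about 100 to 120 µm, with the section lying against the coverslip. If remounting, equilibrate overnight in 80 to 90% buffered glycerol with antifade, which also clears the tissue a little.
3. Check stain penetration beforehand by mounting a spare section between two coverslips and imaging from both sides. If the far side is always dim, the problem is optical. If both surfaces are bright and the middle is dim, restain with 1 µg/ml DAPI in 0.3% Triton overnight, and allow two to three days for any GFP antibody.
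4. Start with a 1 Airy unit pinhole, 1024 by 1024 pixels and 1.5 to 2 µm steps. Use depth compensation to raise laser power until deep nuclei resemble shallow ones, without saturating either.
5. Test one full stack before committing to the rest. At five to ten minutes per stack, 60 sections will take five to ten hours with one field each, so you may need a second booking.

If only the dry objective is available, imaging from both sides cuts the required depth to 40 µm, which may be workable with depth compensation. Its z distances will read about a third too short, so correct them before joining stacks. If deep cells remain ambiguous, try a fructose-based clearing method such as SeeDB, or cut future sections at 40 µm. Count in the stacks, since projections merge overlapping cells.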